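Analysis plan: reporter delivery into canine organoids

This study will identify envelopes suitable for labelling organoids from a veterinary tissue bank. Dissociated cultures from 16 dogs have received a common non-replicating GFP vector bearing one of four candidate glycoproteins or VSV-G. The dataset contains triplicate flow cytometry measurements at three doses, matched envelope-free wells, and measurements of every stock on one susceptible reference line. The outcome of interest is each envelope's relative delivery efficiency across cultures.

A culture will be eligible if any glycoprotein, candidate or control, reproducibly exceeds its envelope-free background, since this demonstrates that the shared core can report entry. VSV-G failure alone will not justify exclusion, because the block may affect only that entry route. Cultures negative throughout will be listed as unresolved.

Each envelope's background-corrected titre, obtained at an unsaturated dose, will be expressed as log10(culture titre/reference titre) for the same stock. VSV-G will be reported alongside and never used as a divisor, as poor VSV-G entry would inflate every candidate's score.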